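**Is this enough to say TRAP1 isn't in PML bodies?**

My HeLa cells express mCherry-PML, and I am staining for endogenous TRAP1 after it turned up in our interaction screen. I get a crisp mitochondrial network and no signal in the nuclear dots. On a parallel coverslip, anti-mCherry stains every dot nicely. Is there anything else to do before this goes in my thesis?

Yes, test the TRAP1 antibody on dots known to hold TRAP1. Anti-mCherry demonstrates access, but TRAP1's epitopes could be concealed there despite perfect mitochondrial staining.

Swap TRAP1's mitochondrial leader for GFP, preserving the epitopes, coexpress it with mCherry-PML, and repeat your stain using far-red detection. If diffuse fusion stains but green dots show no antibody enrichment, your assay is blind. Matching enrichment lets you report "no detectable enrichment" for endogenous TRAP1. Without green PML dots, you still can't tell. This failure is sparsely documented, so check before assuming either way.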